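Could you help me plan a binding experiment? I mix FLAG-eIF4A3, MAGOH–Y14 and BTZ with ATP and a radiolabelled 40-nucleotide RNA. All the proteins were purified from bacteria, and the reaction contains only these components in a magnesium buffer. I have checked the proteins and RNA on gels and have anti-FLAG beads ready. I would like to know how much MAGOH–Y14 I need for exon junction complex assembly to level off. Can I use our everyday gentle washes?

RNA reaches the beads in this experiment because eIF4A3 closes around it with ATP, and MAGOH–Y14 holds the clamp shut. As more complexes form, more label is retained. Your everyday washes are suitable for measuring that.

Gentle washes can mislead in a splicing extract, where eIF4A3 also associates loosely with splicing complexes and recovers RNA on which it was never deposited. There you would add 1% Empigen BB, which removes the loose association and spares the locked complex without crosslinking. Your mixture contains only purified components, so there are no spliceosomes to supply that second route to the beads. Go ahead with an ordinary titration.

1. Hold RNA, ATP, eIF4A3 and BTZ constant, and vary MAGOH–Y14 in twofold steps. Include a tube without MAGOH–Y14, which is your most useful control because eIF4A3 and BTZ can bind some RNA without the lock.

2. Prepare one control without ATP and another without the tagged bait. Incubate all tubes for the same time at the same temperature.

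3. Save an input sample equal to 10% of the volume you will put on the beads.

4. Bind to anti-FLAG beads in the cold and wash with your usual buffer, keeping magnesium present. Give every tube the same number and length of washes.

5. Digest with proteinase K, extract the RNA and run it beside the inputs on a denaturing gel.

6. Calculate recovery as (pulldown signal − no-bait signal) ÷ input signal × 0.10. Plot it against MAGOH–Y14 concentration, treating the tube without MAGOH–Y14 as the baseline.

Choose the lowest concentration on the plateau, and confirm it with independently assembled reactions. Repeat one high point with twice the beads to check that the plateau does not simply reflect their capacity.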